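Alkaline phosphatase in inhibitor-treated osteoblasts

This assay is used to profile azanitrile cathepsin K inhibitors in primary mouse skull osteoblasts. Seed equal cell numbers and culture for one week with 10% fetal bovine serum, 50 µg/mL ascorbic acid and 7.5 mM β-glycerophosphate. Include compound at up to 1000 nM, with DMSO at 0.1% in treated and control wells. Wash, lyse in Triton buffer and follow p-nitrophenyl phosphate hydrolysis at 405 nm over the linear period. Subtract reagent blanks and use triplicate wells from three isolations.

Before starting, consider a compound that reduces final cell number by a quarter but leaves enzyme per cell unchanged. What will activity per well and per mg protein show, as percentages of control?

Activity per well follows cell number multiplied by enzyme per cell, so it should fall to three quarters of control. Dividing by protein cancels that fall provided the lysate protein also tracks cell number.

Residual serum and matrix protein could spoil that cancellation, since they need not decline with the cells. However, washing removes most serum, and Triton leaves most deposited collagen insoluble. If a fixed background made up roughly 10% of control lysate protein, you would get 75/77.5, or 97%. It would have to approach half the protein to bring the result down to 85%, which is unlikely in a washed, cleared lysate.

A week in DMSO could shift baseline phosphatase activity, but 0.1% is a low dose and is present in both groups. Any proportional effect cancels, and distorting the comparison would require a substantial interaction with the compound that you have no reason to expect.

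You should see about 75% of control per well and about 100% per mg protein, assuming protein per cell stays similar. Together, those readings indicate fewer cells with unchanged enzyme content.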